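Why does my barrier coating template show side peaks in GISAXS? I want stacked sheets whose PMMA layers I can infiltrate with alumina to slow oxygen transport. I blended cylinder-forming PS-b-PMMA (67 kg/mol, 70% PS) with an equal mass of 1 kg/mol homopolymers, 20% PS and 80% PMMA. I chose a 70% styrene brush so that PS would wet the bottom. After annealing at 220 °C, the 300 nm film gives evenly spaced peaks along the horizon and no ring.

Your sheets are probably standing on edge, which would leave PS paths straight through the barrier.

Your brush choice makes sense for neat lamellae, which are neutral around 55–60% styrene and tend to lie flat on more PS-rich surfaces. However, half your film is very short chains, and these probably accumulate at the substrate because chain ends favor a hard wall. A flat PS bottom layer would shut out the PMMA homopolymer, which is 40% of your film. The brush's modest preference is unlikely to pay for that. Upright lamellae give both homopolymers access and can persist through 300 nm.

Check it before infiltrating.

1. Estimate morphology from total PS, (1 − h)f + hs. With homopolymer fraction h = 0.50, copolymer PS fraction f = 0.70 and additive PS fraction s = 0.20, you get 0.45. Lamellae are likely, although the boundary moves with the homopolymer ratio.
2. Consider the loading. Order is generally best around h = 0.5–0.6, but very PMMA-rich additions can cause disorder just above 0.5. Adding more is therefore risky.
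3. Measure a few lower loadings and follow the primary peak q* up to your recipe. Brightness alone does not identify it, and horizontal cylinders give a strong in-plane peak near 0.866q*.
4. See whether your peaks fall at q*, 2q* and higher integer multiples. Together with the missing ring, that supports vertical lamellae with little randomly oriented material.
5. Examine a fractured edge from surface to substrate. Mixed orientations are possible, and scattering from flat layers can hide behind the beamstop.

For a horizontal stack, the simplest route is a neat symmetric copolymer on your present brush. If you keep the blend, test other brushes with that blend itself. The mechanism is inferred, and the evidence does not extend to other brushes, longer homopolymers or much thinner films.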